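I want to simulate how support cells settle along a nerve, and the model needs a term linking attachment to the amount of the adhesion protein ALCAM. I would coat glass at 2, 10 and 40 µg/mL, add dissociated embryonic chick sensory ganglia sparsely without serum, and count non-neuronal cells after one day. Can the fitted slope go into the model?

Write each count as background attachment plus whatever ALCAM adds. The slope captures only changes in that addition. In these chick cultures, non-neuronal attachment barely follows coating dose, yet follows ALCAM density on a nonstick surface. A flat slope would therefore wrongly erase ALCAM from your model.

Labs differ here, so include bare glass and doses well below 1 µg/mL. If bare glass matches ALCAM and dose hardly matters, confirm binding. Then tether ALCAM at graded densities on glass blocked with polyethylene glycol, verify that protein-free surfaces stay empty, and fit those counts.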